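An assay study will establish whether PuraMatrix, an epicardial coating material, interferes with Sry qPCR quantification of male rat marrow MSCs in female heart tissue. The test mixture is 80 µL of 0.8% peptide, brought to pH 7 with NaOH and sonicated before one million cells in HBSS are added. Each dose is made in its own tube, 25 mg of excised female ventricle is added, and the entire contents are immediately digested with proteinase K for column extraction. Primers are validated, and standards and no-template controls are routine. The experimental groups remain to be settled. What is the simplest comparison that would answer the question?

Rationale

The question is whether a fixed number of male cells yields the same Sry signal with and without the coating. Between those cells and the quantification cycle lie lysis, column recovery and amplification. Each dose contains 0.64 mg of peptide, which could resist digestion, retain DNA or impede the column. Adding peptide to purified DNA would test only amplification, so the comparison must begin before digestion, as the proposed mixture does.

Uneven sampling would matter if aliquots were drawn from a shared gel, because cells could settle or become trapped. Here each dose has its own tube and everything is digested, so input is fixed. Acid injury is also unimportant, since the peptide is neutralized before cells arrive, and immediate digestion leaves no time for growth or appreciable loss of DNA from dying cells.

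Column saturation could make unequal samples appear equal. However, one million rat cells contribute roughly 6 µg of DNA, and 25 mg of ventricle is an ordinary load, so the total should be manageable for a standard tissue column. The routine standards will show whether the readings lie in the linear range. A small fixed loss might matter more with very few cells, but that concerns the detection limit, a separate question from interference at this dose. Peptide-only and female-only groups would mainly address false signal, which is unlikely with validated primers and a synthetic material containing no template.

Two groups are therefore sufficient, with high confidence. One receives one million male MSCs in the prepared PuraMatrix, and the other receives the same number from the same suspension with 80 µL of peptide-free vehicle. Both receive 25 mg of female ventricle and are extracted side by side in about six independent tubes each. Equal fractions of equal eluates are assayed, so that any recovery loss remains visible, and the result is expressed as the ratio of Sry copies per tube. A ratio near one with a narrow confidence interval establishes no meaningful interference.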